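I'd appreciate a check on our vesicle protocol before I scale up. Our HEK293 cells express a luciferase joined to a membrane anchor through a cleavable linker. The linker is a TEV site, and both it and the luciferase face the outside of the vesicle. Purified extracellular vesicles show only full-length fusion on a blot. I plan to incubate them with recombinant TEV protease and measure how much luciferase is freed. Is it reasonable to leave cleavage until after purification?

Your cleavage site faces the buffer, where enzyme that you add can reach it. Waiting until after purification causes trouble when an inhibited, self-cleaving NS3 linker is expected to restart inside vesicles, which it scarcely does. Your design relies on no such restart, so proceed as planned.

Digest a small aliquot under the supplier's recommended conditions, without detergent, alongside a sample with no protease. Blot several time points and calculate free/(free + fusion). Scale up using the shortest incubation that reaches a plateau, then remove the vesicles and assay the released luciferase.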